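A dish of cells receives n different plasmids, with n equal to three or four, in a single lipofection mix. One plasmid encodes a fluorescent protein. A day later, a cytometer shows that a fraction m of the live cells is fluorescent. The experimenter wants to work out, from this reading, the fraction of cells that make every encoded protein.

Cells absorb thousands of copies yet often express only some plasmids, even with extra DNA. Suppose a fraction A expresses anything, a share c of those expresses everything, and a share q of the remaining expressers shows the marker. Then m = A[c + q(1−c)], so:

Complete fraction = Ac = mc/[c + q(1−c)].

For similarly behaving plasmids, q lies between 1/n and (n−1)/n. Limited evidence puts c near half for three plasmids and a third for four. Since m cannot reveal c, give every plasmid its own reporter and gate on them all.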